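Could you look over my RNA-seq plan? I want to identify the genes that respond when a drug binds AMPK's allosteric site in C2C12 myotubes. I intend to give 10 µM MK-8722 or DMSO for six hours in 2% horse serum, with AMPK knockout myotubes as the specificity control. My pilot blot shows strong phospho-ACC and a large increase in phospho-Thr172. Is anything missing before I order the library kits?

Settle the dose first. At 10 µM, MK-8722 can impair respiration, raise AMP and activate AMPK indirectly, so your gene list could include an energy-stress response. The knockout cannot separate the two routes because both need AMPK. Your Thr172 increase is a warning, although the drug can also protect that site from phosphatases.

Treat myotubes with 0.1, 0.3, 1, 3 and 10 µM for six hours in your horse serum medium, alongside DMSO and phenformin as an energy-stress control. Blot for phospho-ACC, phospho-raptor and phospho-Thr172. **Sequence at the lowest dose that phosphorylates the substrates strongly while Thr172 stays near baseline.**

Expect that to be about 1 µM or less. This estimate rests on short exposures in a few cell types, without transcriptional readouts, so let your own titration decide. Do not go tenfold higher to allow for serum binding that you have not measured.

Finally, compare oxygen consumption at the chosen dose with vehicle, since myotubes can look healthy while respiring poorly.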